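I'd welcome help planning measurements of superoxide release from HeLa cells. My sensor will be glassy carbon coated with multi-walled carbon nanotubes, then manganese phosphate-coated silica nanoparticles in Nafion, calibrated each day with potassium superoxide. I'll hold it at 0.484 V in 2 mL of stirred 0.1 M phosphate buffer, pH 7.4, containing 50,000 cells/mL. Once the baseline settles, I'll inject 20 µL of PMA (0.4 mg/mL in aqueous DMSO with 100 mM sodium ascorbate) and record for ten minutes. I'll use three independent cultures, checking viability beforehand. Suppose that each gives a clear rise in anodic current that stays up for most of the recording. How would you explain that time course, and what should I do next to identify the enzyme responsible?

The electrode reports anything that it can oxidise at 0.484 V, so the contents of the injection matter as much as the cells. Adding 20 µL to 2 mL is roughly a hundredfold dilution, giving about 4 µg/mL PMA and 1 mM ascorbate.

PMA itself is an unlikely source of sustained current. It is present at about 6 µM and has no group that is readily oxidised at this potential. Together with up to 1% DMSO, it might cause a brief disturbance or small baseline shift.

Ascorbate is much more serious, because it oxidises readily on carbon nanotubes well below the applied potential. Nafion repels anions, but a cast film containing particles is an imperfect barrier, and superoxide is itself an anion that must get through. The vessel holds only 100,000 HeLa cells, and their superoxide dismutates rapidly, so its concentration would probably be well below micromolar. Ascorbate would be in excess by roughly a thousandfold or more, and even 99% exclusion would leave the equivalent of 10 µM. It also scavenges superoxide, suppressing the intended signal. With no cellular release at all, the expected trace would be a rise followed by a long plateau, as stirring supplies the electrode from a large reservoir. All three cultures would reproduce it.

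The sustained current is therefore most likely ascorbate oxidation, and it gives no basis yet for identifying an enzyme. The next step is to inject the same mixture into cell-free buffer, followed by the ascorbate vehicle without PMA, where similar plateaus are expected. The cell experiment should then be repeated with PMA in DMSO alone and a matched vehicle control. Only a remaining signal that requires cells and is suppressed by superoxide dismutase, but not catalase, would justify pursuing the source with protein kinase C inhibition and knockdown of the expressed NADPH oxidases or p22phox.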